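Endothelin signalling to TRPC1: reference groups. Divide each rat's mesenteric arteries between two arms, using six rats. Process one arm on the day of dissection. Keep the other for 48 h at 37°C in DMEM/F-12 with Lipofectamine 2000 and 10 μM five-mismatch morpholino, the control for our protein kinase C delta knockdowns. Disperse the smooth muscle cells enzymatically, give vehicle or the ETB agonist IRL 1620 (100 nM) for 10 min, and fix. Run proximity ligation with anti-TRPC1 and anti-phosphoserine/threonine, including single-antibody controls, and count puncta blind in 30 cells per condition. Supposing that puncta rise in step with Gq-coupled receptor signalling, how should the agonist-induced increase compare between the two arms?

Puncta mark TRPC1 lying within roughly 40 nm of a phosphoserine or phosphothreonine, on the channel or a neighbour. Single-antibody controls cannot distinguish these, but if puncta track Gq signalling, either will serve. The response then depends on how much functional ETB the myocytes carry.

In fresh rat mesenteric arteries, ETB is mainly endothelial, while smooth muscle responds to endothelin chiefly through ETA. Dispersed fresh myocytes should therefore barely respond to IRL 1620. However, a day or two of organ culture strongly upregulates smooth muscle ETB, turning negligible ETB-mediated contraction into a substantial response. This would happen even with no morpholino or lipid present, and the mismatch control should leave protein kinase C delta intact.

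Transfection stress could raise basal puncta or blunt signalling, but it would have to nearly abolish the response to hide so large a receptor change, which is unlikely.

The agonist-induced increase should be clearly larger in the cultured mismatch arm, with little or none in the fresh arm. The two are not interchangeable references, so knockdowns should be compared with the 48 h mismatch arm. Adding untransfected cultured arteries, with ETB mRNA measurement and BQ-788 blockade, would confirm that culture-induced receptors explain the difference.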